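A drug analyst who recovers almost all the radioactivity from plasma naturally assumes that the labelled metabolites have survived. Yet a delicate one can vanish during prolonged extraction, probably by decaying into another that keeps the label. The profile then describes the extract better than the patient.

A vaccine formulator may place equal faith in a protein that withstands heating. But HIV envelope trimers kept at body temperature in carbomer-lecithin, an immune stimulant, can stop binding antibodies within days, for reasons still unknown.

Each has good evidence about one property, and mistakes it for evidence that the material will last.

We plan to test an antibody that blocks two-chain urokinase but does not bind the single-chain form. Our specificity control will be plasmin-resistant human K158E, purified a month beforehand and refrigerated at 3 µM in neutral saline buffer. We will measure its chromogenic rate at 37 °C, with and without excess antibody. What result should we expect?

Our trusted property is plasmin resistance, and our counterpart to the long extraction is a month of storage. If some precursor converts, as the metabolite probably does, the antibody will have a real target. We should then see inhibition, and might wrongly reject the antibody for recognising single-chain protein.

Such conversion does occur. K158E can be cleaved after residue 158 even at 4 °C, apparently by urokinase itself, and a percent or two of active enzyme swamps any intrinsic activity. So keep the control in 10 mM benzamidine from the end of purification. Remove the inhibitor on a size-exclusion column immediately before testing, and assay at once. The column cannot remove two-chain enzyme already formed, so confirm that the rate is no higher than when the batch was new.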